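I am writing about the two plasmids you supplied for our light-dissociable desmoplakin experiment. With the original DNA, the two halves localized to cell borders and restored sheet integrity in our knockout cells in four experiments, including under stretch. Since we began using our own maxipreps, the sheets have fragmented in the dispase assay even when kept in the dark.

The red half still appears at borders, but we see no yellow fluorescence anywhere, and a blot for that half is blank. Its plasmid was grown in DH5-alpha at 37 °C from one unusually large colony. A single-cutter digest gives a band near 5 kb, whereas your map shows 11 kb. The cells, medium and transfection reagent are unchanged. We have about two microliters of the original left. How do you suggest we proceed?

Your maxiprep has almost certainly lost about 6 kb, and the large colony was probably a faster-growing deletion mutant. Without that half, desmoplakin cannot link to keratin even in the dark.

Please dilute 0.5 µl of the original tenfold and transform 1 µl into NEB Stable or Stbl3. Grow plates and cultures at 30 °C, pick six to eight small colonies and harvest before saturation. Screen with a multi-band digest, confirm by whole-plasmid sequencing and make a glycerol stock. Sequence the final maxiprep and the red plasmid too. Including the bad prep will reveal whether it was instead a contaminating plasmid.

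Confirm yellow fluorescence at borders before repeating the dispase assay. If every clone is deleted, try a copy-number-reducing strain or ask us for more DNA.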